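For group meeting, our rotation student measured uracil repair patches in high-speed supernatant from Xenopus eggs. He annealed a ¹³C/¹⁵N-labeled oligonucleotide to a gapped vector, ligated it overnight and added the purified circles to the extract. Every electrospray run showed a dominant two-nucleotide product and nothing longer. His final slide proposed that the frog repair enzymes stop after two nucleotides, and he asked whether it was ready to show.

That sharp cutoff commonly appears because ligase seals plasmids in a relaxed state, which masks longer patches in this extract. With negative supercoiling, expect that over half may be longer, though this rests on little evidence and needs checking. I asked him to give half his circles gyrase and ATP for about three hours at 37°C, mock-treat the rest, and repurify both. He should confirm supercoiling on an intercalator-free gel and assay the pair together. Meanwhile, his slide should claim a cutoff only for that sequence on relaxed DNA.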